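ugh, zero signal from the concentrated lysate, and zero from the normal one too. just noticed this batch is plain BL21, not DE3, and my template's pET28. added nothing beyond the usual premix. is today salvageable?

Yes, if you can find some T7 RNA polymerase. pET28 needs it and plain BL21 doesn't make it, so unless your premix supplies it, that explains both zeros.

In order of preference:

1. Add purified T7 polymerase to fresh reactions, at roughly 30 to 100 µg/mL final. With a commercial stock, try 1 and 4 U/µL, keeping glycerol below about 3%. The enzyme from a transcription kit is worth trying too.
2. Borrow extract from an IPTG-induced DE3 strain. Use it alone or as a quarter to half of your extract volume.
3. Switch to a template with an E. coli promoter, such as tac with IPTG or P70a. This suits a lysate comparison, provided your prep retains native transcription.

Start with the normal lysate, with and without polymerase, plus a known good extract and template if available. Include one tube with polymerase and 0.5 mM IPTG, since LacI can repress pET28's promoter. With GFP, you should know within an hour or two. You can spike this morning's tubes too, but their energy supply may be spent.

If it's still blank and the control works, try your plasmid in the good extract to separate a template problem from a lysate problem. Keep this batch either way for now, since today's zeros say nothing about its quality.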